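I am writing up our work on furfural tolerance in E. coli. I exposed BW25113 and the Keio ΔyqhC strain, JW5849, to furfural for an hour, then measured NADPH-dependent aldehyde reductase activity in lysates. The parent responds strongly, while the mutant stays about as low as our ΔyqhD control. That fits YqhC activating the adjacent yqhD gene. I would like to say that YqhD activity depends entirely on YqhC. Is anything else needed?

JW5849 also lacks the beginning of yqhD, so its activity would be low whether or not YqhC mattered. Confirm this by placing the construction primers' homology arms on the currently annotated parent genome. Everything between them is gone, and removing the cassette won't restore it. Describe your present result as a disruption of both genes.

Then delete only an internal part of yqhC, preserving yqhD and its control region, sequence both junctions, and repeat your comparison. Plasmid-borne yqhC should rescue the new strain alone. Your conclusion may survive, but it must come from that strain.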